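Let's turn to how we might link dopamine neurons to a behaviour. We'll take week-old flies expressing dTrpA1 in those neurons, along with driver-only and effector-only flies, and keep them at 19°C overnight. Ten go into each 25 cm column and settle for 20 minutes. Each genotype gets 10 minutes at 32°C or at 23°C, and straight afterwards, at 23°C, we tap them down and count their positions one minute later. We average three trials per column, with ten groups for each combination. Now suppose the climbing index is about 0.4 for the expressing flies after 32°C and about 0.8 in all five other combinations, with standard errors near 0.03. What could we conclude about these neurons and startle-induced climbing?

Your index records where flies are one minute after being tapped down, so anything that changes their startle response, walking or grip could move it. The first candidate is heat itself, since ten minutes at 32°C could stress or arouse them. But if the neurons contributed nothing, warmed expressing flies should resemble warmed driver-only and effector-only flies. Heat would need to cost about 0.4 index units, and both controls stay at 0.8, with an uncertainty on each difference of only about 0.04. That rules out a general heat effect of anything like the required size. Likewise, the expressing flies climb normally at 23°C, below the channel's activation range, which argues against a baseline defect.

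The other question is what a low position means. Flies that are sluggish, uncoordinated or moving vigorously without heading upward could all give the same score. This limits how specifically you can describe the deficit, but it doesn't remove it. Also, because you test at 23°C, dTrpA1 should close as the flies cool, so you are measuring the aftermath of stimulation. Lingering dopamine signalling or temporary depression of the circuit could each produce that.

You could conclude that ten minutes of dTrpA1 activation of these neurons is sufficient to markedly reduce subsequent startle-induced climbing, roughly halving the index. The drop is about nine times the standard error of the difference and requires both expression and warming, which you can formally express as a genotype-by-temperature interaction. This assumes the driver is as specific as you describe, and it doesn't show that the neurons are required for normal climbing or act on startle in particular. Silencing them would address necessity, video of spontaneous walking would help identify a general motor effect, and looking at the three trials separately would show whether the flies are already recovering.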